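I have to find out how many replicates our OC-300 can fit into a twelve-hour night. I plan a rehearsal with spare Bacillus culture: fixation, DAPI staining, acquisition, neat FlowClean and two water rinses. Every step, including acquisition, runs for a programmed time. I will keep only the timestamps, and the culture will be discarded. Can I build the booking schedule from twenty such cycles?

One thing makes me pause: cells will incubate where a cleaner has just been. Anything that strips biological material from a surface may go on working on the next sample if traces remain. On this sampler, neat or 10% FlowClean can distort DAPI fingerprints despite two rinses, probably through leftover droplets, which is why fingerprinting calls for 1%.

For that to spoil my answer, though, the state of the cells would have to influence the length of a cycle. It might if acquisition stopped at a set number of gated events. Ours stops by the clock, so damaged cells take exactly as long as intact ones.

I'll run the rehearsal as written, divide twelve hours by the mean cycle time and round down.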